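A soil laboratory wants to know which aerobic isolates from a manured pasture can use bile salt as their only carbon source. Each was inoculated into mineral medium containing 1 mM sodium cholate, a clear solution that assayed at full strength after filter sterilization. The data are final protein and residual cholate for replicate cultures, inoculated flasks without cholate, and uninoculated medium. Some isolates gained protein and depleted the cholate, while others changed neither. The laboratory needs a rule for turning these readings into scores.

The standard rule scores growth in one medium, and its weakness is that a blank can reflect poor delivery. With cholesterol or testosterone, a strain may need methyl-β-cyclodextrin, tyloxapol or neither, and ranking the two steroids by solubility does not tell us which. Their negatives need testing in all three conditions.

Here the substrate is a water-soluble salt that passed through the filter at full strength. The whole dose is in solution, and the limited evidence available shows no carrier requirement for cholate. One medium will serve, so the rule follows from two balances.

Final protein comes from the inoculum, background growth and growth on cholate. The cholate-free flask contains the first two, which gives:

Net growth = protein with cholate − protein without cholate.

Residual cholate reflects the starting dose, nonbiological losses and bacterial removal. Uninoculated medium shares the first two, which gives:

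Fraction removed = 1 − (cholate in culture ÷ cholate in uninoculated medium).

Score sole-carbon use when both reproducibly exceed measurement noise. Score the unchanged cultures as not detected in this medium.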